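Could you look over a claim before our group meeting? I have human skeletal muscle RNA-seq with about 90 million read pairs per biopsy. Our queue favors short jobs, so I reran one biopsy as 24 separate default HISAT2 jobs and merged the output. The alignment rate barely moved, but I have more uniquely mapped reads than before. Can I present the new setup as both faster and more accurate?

Calling it more accurate would mistake hidden ambiguity for improvement. Each job learns its own splice sites and probably misses alternative placements, so some multimapped reads look unique. Expect a percent or two more unique reads and roughly a tenth fewer secondary alignments, with alignment rate nearly flat.

Evidence for those sizes is limited, so calculate 100 × (merged − unsplit) / unsplit for both counts in your biopsy. Check whether lost multimappers account for the gain. Then use a few multithreaded jobs, split every biopsy alike, and claim only the speed.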